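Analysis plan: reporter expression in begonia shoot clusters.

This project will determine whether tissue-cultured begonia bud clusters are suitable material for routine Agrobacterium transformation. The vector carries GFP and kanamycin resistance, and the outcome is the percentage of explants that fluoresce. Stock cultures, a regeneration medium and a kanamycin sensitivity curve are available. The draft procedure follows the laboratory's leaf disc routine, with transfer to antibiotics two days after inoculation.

Suitability will be judged across several co-culture durations, because a blank at two days could simply mean that the bacteria were suppressed too soon. Impatiens walleriana bud clusters, for example, express little after two or three days and need six or seven. That timing has limited support and no established explanation, and some plants do best near three days or are overgrown soon afterward. Begonia therefore needs its own time course.

1. We will assign clusters about 5 mm across to three, five, six, seven or nine days, keeping two days as a reference. Each duration will have four plates of ten explants.
2. Bacteria will be suspended at OD600 0.5 in half-strength MS containing 30 g/L sucrose and 200 µM acetosyringone, pH 5.4. Clusters will be immersed for 30 minutes at room temperature, and the liquid pipetted away. These are starting values.
3. Every group will sit in 100 mm dishes on filter paper with only about 40 µL of inoculation medium and no agar. This is essential to a fair test, because on wetter plates overgrowth could hide any benefit of extra time.
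4. Dishes will stay dark at 24°C and be inspected daily for drying and bacterial growth.
5. On its assigned day, each group will move to regeneration medium with 250 mg/L carbenicillin and the kanamycin dose indicated by our curve.
6. On day 21 after inoculation, we will calculate each plate's response as 100 × fluorescent explants ÷ inoculated explants. Browned and overgrown explants will be recorded and kept in the denominator.
7. We will repeat the experiment and adopt the shortest duration with near-maximal expression and healthy regeneration. Poor expression in clean, healthy tissue will prompt longer co-culture before wounding or vacuum infiltration.
8. Stable yield will be reported separately, counting uniformly fluorescent rooted plants with molecularly confirmed integration, at most one per starting explant.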